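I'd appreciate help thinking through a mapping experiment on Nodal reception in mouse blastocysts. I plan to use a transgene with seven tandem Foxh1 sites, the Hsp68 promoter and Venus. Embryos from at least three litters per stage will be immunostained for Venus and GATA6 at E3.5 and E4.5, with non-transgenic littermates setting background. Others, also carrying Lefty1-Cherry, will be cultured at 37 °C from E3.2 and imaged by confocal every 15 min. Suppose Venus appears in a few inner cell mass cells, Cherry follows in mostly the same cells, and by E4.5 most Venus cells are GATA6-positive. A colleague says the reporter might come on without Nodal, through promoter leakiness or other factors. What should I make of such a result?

Let's imagine our map proved wrong despite clean controls, and work backwards. Non-transgenic littermates show that the signal is really Venus, but they cannot show why the transgene fired. The unseen step is activation through the Hsp68 promoter, the insertion site or another factor binding the repeats.

How well would that explain our pattern? A leaky minimal promoter should give broad or scattered expression, and imaging stress wouldn't explain Venus in freshly fixed embryos. We instead see a few inner cells that go on to express Lefty1, a known Nodal–Foxh1 target. An artefact would have to pick those same cells, in the right order. An insertion beside a primitive endoderm enhancer could conceivably do so, but that requires a coincidence, whereas Foxh1–Smad2/3 activity predicts the overlap directly.

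We could also overread the timing. Venus and Cherry mature at different rates, so the delay needn't equal the transcriptional lag. Venus also persists, so an E4.5 cell may have received its signal earlier. Both affect when we place reception, with little effect on which cells we identify.

We should therefore read this as good evidence that a few inner cells receive Nodal-type signalling, largely go on to express Lefty1, and that the marked population is mostly primitive endoderm by E4.5. Our colleague's alternative is unlikely. Loss of new Venus with SB431542 would confirm receptor dependence, and Nodal-null embryos would distinguish Nodal from related ligands.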